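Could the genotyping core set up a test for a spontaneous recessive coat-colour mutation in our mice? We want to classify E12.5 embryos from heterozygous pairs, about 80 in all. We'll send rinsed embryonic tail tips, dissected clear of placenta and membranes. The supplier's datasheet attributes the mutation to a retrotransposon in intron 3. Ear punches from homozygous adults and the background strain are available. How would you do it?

Maternal tissue is the common concern with embryos, but your rinsed tail tips largely remove it. What we would settle first is the target, for which the only source is a datasheet. Breeding for a phenotype preserves the causal mutation without ever testing its description, and primers aimed at the wrong place can return normal products from mutants.

If that applied to intron 3, we would put affected embryos in your control group, hiding any developmental difference.

We don't know that it does. Our caution comes from the fly allele ebony e^1, where the annotated exon 2 insertion can fail to alter product size. That remains unexplained, with mixed results between laboratories, and e^11, a deletion of about 500 bp, offers a validated replacement.

Please send the ear punches before timing any matings. We'll amplify across the stated site in both kinds of adult and sequence any junction. If the insertion is confirmed and homozygotes lack the normal band, we'll build a three-primer test. If they retain it, we'll seek a tightly linked polymorphism by sequencing, and validate that on known genotypes.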